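An adhesion protein stripped of its sticky region sounds like a harmless marker for filming neurons. Yet cadherin altered this way and overexpressed can stop healthy-looking cells from migrating, probably because its inner tail takes partners from the native protein.

A gene regulator with one changed amino acid can be misread too. It passes for a dead protein, since a normal copy rescues it, but may be stuck repressing genes that its deletion would leave on. Both proteins have lost one ability and kept another.

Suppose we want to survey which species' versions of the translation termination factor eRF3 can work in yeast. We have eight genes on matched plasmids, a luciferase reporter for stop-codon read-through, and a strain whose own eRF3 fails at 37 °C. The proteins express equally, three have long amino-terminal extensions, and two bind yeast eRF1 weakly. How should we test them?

Warming that strain would stop a protein working without necessarily removing it, and whatever lingers may keep its partners. Here, heat-inactivated eRF3 could hold on to eRF1. Tight binders would compete well, but the two weak ones could lose, and we would blame evolutionary divergence for the failure of proteins that work when unopposed. Conversely, where a protein assembles with itself, resident copies can prop up a defective newcomer.

The competition is inferred and laboratories report mixed results, so check it directly. Put all eight plasmids into a strain whose own eRF3 can be repressed with doxycycline, and confirm its disappearance on a blot that distinguishes it from the foreign versions. Measure growth and read-through at 30 and 37 °C, with the heat-sensitive strain alongside. Recovery of just the weak binders at 37 °C would point to competition. Take the survey's passes, as well as its failures, from the depleted strain.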